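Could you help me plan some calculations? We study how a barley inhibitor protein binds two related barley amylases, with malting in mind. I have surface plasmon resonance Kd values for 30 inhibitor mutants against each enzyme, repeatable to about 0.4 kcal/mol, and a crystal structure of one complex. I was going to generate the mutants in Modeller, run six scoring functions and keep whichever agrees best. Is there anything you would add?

A quick league table from those models could eliminate a good function for faults in the structures it was given. Even with a close template, refinement and averaging, you would be testing each function together with Modeller.

Above all, add Rosetta as a second builder. With each program, generate about 20 models of every complex, including wild type, keeping the template and later minimization the same. Run all six functions with their own preparation steps, average by complex, and correlate with ΔG = RT ln Kd. Generate more models if agreement has not leveled off.

Look at each amylase separately before combining them, because a builder can introduce partner-dependent offsets that even reverse a pooled trend. To see how much agreement your assay permits, repeatedly correlate two copies of your measurements, each with independent Gaussian noise of 0.4 kcal/mol added.

Select a builder and function jointly, bootstrapping over mutants, and verify the choice on mutants excluded from selection. Support for this comes from limited antibody work, so let your own comparison decide whether Rosetta helps with barley proteins.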